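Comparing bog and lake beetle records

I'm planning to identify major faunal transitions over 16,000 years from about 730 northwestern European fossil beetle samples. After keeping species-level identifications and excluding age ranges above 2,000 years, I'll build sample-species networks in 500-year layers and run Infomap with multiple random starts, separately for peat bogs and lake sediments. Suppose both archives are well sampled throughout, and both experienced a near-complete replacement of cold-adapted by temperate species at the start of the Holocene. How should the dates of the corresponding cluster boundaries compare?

Your 16,000 years give 32 layers, averaging roughly 23 samples each, or about 11 per archive if evenly divided. With good coverage, that should readily resolve a near-complete replacement. The bin edges are arbitrary, and a layer straddling the change could join either cluster, but that moves a boundary by about 500 years. Binning is very unlikely to create or hide a division between faunas that share few species and each persist for several layers.

Dating uncertainty could matter slightly more, since a sample with a 2,000-year range spans about four layers and its midpoint could be roughly 1,000 years out. However, separating the archives by several layers would require many samples to be biased in the same direction. Hard-water effects can make lake dates too old, often by centuries, but are unlikely to shift a whole regional compilation by millennia. The beetles themselves can track warming within decades to a few centuries, faster than your layers resolve.

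I would expect both boundaries to fall at about 11,700 calendar years before present, in practice near 11,500 or 12,000, and to coincide or differ by one layer. A one-layer offset wouldn't show that either habitat responded first. Shifting the grid by 250 years should leave the agreement essentially intact.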